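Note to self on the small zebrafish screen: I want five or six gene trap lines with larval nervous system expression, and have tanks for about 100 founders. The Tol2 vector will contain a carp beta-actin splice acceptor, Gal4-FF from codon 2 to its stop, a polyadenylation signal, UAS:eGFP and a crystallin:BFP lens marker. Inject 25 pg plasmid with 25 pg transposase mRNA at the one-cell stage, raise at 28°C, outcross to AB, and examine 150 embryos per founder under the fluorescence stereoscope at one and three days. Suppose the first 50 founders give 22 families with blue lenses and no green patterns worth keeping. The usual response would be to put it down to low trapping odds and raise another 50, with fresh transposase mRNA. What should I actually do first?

Fresh transposase would fix poor integration, but 22 transmitting founders out of 50 is 44%, so integration is working. Small clutches are an unlikely explanation too, since 150 embryos should reveal even a few percent transmission. Looking at one and three days could miss late genes, but hardly most neural ones.

Low odds deserve more thought. Without its own start codon, Gal4 needs an insertion in an expressed gene, in the right orientation and frame, so only about one intronic insertion in six qualifies. A blank from 22 families could therefore be chance. But you need five or six neural lines from the remaining 50 founders, and the first half gives little reason to expect that.

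What else sets the yield? A very strong activator reveals weakly expressed genes, at the price of toxicity and ectopic signal. A very mild one is well tolerated but needs more protein to light the reporter. Gal4-FF is deliberately mild, which works when it is made abundantly as a free protein. Yours is made at the trapped gene's level, fused to a fragment that may destabilise it or keep it out of the nucleus, and it must give a signal visible under a stereoscope. That puts you plausibly on the too-weak side, with real traps going unseen. The lens marker cannot exclude this, because it has its own promoter.

A defective or silenced UAS:eGFP would look the same, however, and a stronger activator might not cure that. Injecting Gal4-FF mRNA into embryos from a few blue-lens families would check it within days.

I would hold the remaining tanks and rebuild the trap with Gal4-VP16 in place of Gal4-FF, running that mRNA check as cloning begins and replacing the reporter too if it stays dark. I am fairly confident that repeating the same injections is a poor bet, and moderately confident that weak activation is the cause.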